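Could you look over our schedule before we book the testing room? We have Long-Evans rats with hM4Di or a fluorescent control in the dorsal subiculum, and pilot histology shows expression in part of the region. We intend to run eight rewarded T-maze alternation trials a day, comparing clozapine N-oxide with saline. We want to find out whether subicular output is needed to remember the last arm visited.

Most people would start with a stationary maze and wipe it, but visual and tactile cues survive wiping and can conceal a partial deficit. Schedule a rotated condition too, with at least four drug-free practice sessions.

Use a cross maze blocked into a T. Between sample and choice, remove the rat and turn the maze 90° or 180°, varying angle and direction unpredictably. Always block the arm facing north, release from south, and reward the room location opposite the sample. Recognizing an arm then no longer helps. Match delay and handling across conditions.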